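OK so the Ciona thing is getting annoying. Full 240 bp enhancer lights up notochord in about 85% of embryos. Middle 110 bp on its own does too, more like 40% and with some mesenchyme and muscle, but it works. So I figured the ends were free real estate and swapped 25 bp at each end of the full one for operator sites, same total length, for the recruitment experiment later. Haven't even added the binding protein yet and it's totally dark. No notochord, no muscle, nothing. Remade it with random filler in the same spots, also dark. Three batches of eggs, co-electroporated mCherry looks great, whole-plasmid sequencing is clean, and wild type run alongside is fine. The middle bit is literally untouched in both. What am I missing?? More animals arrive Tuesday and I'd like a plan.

Most likely the full enhancer needs one or both ends. Deleting and replacing flanks leave different spacing and neighbors, so a core that works alone can be silent between swapped ends. Your core's weaker, broader expression already shows it isn't equivalent to the full enhancer, and two unrelated replacements failing makes an accidentally created site unlikely.

The mechanism is less certain. The core's extra mesenchyme and muscle expression suggests that trimming removed repressor sites. Your swaps leave roughly 40 bp of native flank on each side, so they could keep those while removing activators that overcome them. Spacing could also matter. If you cloned the 110 bp directly against the promoter, it sits about 65 bp closer than in the full enhancer, and may only work unaided up close.

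For Tuesday, build the likely fix first: the intact 240 bp with operators added outside it, on the promoter-distal side so native spacing is preserved. Check that it matches wild type in strength and pattern before adding the binding protein.

Also build the two single-end swaps to see which end matters, and matching 25 bp deletions of each end and both, to compare losing an end with replacing it. Add the core at its full-length position with all flanking sequence replaced by filler. If that lights up, the retained flanks are probably repressing it. If it's dark, suspect distance or the new neighboring sequence. Run wild type and the bare core alongside, with mCherry, and score notochord, mesenchyme and muscle separately in 50 to 100 embryos each.

If you need the operators internal, use an end that tolerates swapping, after checking it for Zic, ETS, FoxA and Brachyury sites. Be prepared for neither to tolerate it.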